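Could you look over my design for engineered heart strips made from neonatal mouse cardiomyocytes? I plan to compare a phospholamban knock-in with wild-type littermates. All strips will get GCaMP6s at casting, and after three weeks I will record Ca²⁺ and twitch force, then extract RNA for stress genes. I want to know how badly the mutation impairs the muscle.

Cast extra strips without GCaMP. In human PLN p.Arg14del tissues of one background, a month of GCaMP6f raises mutant force and lowers several stress markers, understating the disease. That is reason to check your mouse strips.

Divide each genotype's cells among no virus, dose-matched empty virus and sensor, and record under identical conditions across independent preparations. A higher mutant-to-wild-type force ratio with sensor than with empty virus indicates masking. Use the sensor strips for Ca²⁺, and report force loss and stress genes from the untransduced ones.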